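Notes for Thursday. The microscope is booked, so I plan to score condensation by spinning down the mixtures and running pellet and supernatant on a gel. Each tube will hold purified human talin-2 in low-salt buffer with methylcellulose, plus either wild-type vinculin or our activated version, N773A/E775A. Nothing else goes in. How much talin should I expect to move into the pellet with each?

Probably little above background with either. The centrifuge can only collect a dense phase if one forms. In this kind of mixture, talin-2 makes droplets with full-length vinculin when both contacts between vinculin's head and tail are disrupted. Wild type won't do it, and our mutant targets just one contact. I could easily get two empty pellet lanes and wrongly decide that the pair cannot condense.

Could I borrow the D1 fragment? No, it binds talin but also fails to make droplets.

So I need to add K944Q, R945Q and K1061Q to our full-length N773A/E775A construct. I'll compare the two mutants at matched salt and three protein concentrations, giving them an hour at room temperature before spinning. Wild type and the five-mutation protein plus A50I, which blocks talin binding, will be my negatives. Condensate in those would suggest nonspecific condensation or talin that is already open.

Aggregates pellet too, so I'll beg ten minutes on a microscope to look for round droplets. I'm ordering the primers today and postponing the spin.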